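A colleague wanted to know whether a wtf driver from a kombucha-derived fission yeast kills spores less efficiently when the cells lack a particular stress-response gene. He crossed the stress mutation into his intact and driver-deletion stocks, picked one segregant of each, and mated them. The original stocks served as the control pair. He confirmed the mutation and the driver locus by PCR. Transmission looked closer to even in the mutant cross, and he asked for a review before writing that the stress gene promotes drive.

The conclusion is premature, because the mutant parents have been through meioses that the controls have not. In those crosses, gene conversion could have copied part of the driver into a paralog and made it an antidote. That would lower transmission regardless of the stress gene, while leaving his PCR results unchanged.

His most important task is to sequence the close paralogs in all four strains he actually mated. He should rank the isolate's wtf proteins by similarity to the poison, retain imperfect matches, and start with antidote-only genes, which lack the short poison transcript or its start codon near exon 2. He should then amplify the driver locus and each candidate from unique flanks and Sanger-sequence them throughout. Long-read sequencing suits a long list, whereas short reads may land on the wrong paralog.

Each allele should be aligned with its reference, its mating partner's allele and the driver. Copied stretches in the last exon, different repeat counts and altered C-terminal residues all deserve attention. Any suspect calls for a verified replacement stock or deletion of that locus in both parents, followed by crosses with and without it.

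He can then check the arithmetic. A suppressor-free cross with transmission T gives the killed fraction of unprotected spores, k = 2 − 1/T. With a fully effective suppressor, he should expect T = 1/[2 − k(1 − p)]. Here p equals r when only the driver parent carries it, 1 − r when only the deletion parent does, and 1 when both do. The recombination fraction r must come from driver-bearing spores, whose numbers killing does not distort. A double heterozygote should yield few spores lacking both genes.

If even the verified controls show no drive, he should test one integrated copy against empty vector in a divergent isolate. Direct evidence for these conversions is sparse, similarity does not prove suppression, and unrelated suppressors would go undetected. His claim becomes credible if the difference persists between verified parents.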